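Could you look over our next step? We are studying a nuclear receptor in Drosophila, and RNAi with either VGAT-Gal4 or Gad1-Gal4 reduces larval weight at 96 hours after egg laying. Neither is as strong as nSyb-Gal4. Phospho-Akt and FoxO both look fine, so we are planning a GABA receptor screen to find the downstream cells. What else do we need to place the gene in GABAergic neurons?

Your VGAT-Gal4, if it is the usual line, also expresses in larval insulin-producing cells (IPCs), whereas Gad1-Gal4 does not. The two patterns differ and only partly coincide with GABA, so you may have two separate growth effects. Your insulin readouts cannot exclude that, because IPCs seem to influence size by other routes too.

I would postpone the screen. Start by co-staining each driver's reporter for Ilp2 and GABA, going back to when the weights first separate. Add an Ilp2-Gal4 knockdown, keeping the sexes apart.

Next, weigh VGAT-Gal4 knockdowns and matched controls with and without Ilp2-LexA plus LexAop-Gal80. Normal weight after subtraction implicates IPCs, intermediate weight suggests they share the job, and no improvement favours other neurons. This pairing still needs validation, so check that your receptor reappears in IPCs.

If Ilp2-Gal4 gives a partial effect, combine it with Gad1-Gal4. Approaching the nSyb-Gal4 deficit would support additive roles. Meanwhile, claim only a requirement in Gad1-Gal4-expressing cells, pending a knockdown restricted to a subset that demonstrably stains for GABA.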